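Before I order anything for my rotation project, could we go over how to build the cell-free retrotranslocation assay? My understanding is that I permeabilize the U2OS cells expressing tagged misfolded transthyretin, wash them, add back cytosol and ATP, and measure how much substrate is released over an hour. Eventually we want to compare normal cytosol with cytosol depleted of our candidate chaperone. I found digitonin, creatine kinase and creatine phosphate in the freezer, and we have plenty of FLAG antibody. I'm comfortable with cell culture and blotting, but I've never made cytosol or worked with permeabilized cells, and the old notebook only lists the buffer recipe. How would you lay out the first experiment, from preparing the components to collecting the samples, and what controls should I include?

Your plan is sound. Make cytosol first by homogenizing untransfected cells in one pellet volume of detergent-free buffer, clearing debris and spinning at 100,000 g for an hour. Freeze aliquots, aiming for at least 5 mg/mL.

Permeabilize reporter cells for 5 minutes on ice, titrating 0.005 to 0.04% digitonin for LDH release with PDI retention, then wash twice.

Incubate 500,000 cells per 50 µL at 37°C with 2 to 3 mg/mL cytosol, 1 mM Mg-ATP, 10 mM creatine phosphate, 0.1 mg/mL creatine kinase and 20 µM MG132 to protect released substrate. At 0, 30 and 60 minutes, chill, pellet cells and spin the supernatant at 100,000 g for 30 minutes. Cytosol and ATP also drive vesicle budding, which can mimic retrotranslocation. Blot all fractions for FLAG, PDI, calnexin and ERGIC-53, which tracks vesicles the ER markers miss.

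Include no-cytosol, on-ice and ATP-depleted controls (apyrase, no regenerating system). Check that released substrate is free by detergent-free FLAG immunodepletion, alongside an irrelevant antibody. Later, compare depleted cytosol with mock-depleted and add-back samples.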